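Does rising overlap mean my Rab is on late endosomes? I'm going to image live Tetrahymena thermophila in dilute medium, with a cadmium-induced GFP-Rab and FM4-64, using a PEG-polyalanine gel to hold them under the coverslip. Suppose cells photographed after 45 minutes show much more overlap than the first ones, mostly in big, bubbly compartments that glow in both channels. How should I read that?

That alone wouldn't identify late endosomes. Polymer-mounted Tetrahymena can develop apparent multivesicular phagosomes that concentrate FM4-64, and any carrying your Rab can inflate overlap. They become more frequent with time, though the evidence is qualitative, and you shouldn't assume your gel prevents them.

Examine the dye channel, image early and track slide age. Compare your 45-minute slide with freshly mounted swimmers from the same labeling. If only the old slide accumulates them, choosing cells with few or none is workable but not demonstrably more accurate, so start by swapping slides sooner.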